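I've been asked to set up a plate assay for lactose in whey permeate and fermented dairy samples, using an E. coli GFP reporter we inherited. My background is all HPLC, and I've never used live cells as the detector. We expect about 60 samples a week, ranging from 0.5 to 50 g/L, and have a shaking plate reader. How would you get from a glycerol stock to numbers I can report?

I'd grow a fresh culture for each run, add it to heavily diluted samples, and read GFP per OD against lactose standards on the same plate. Cells vary daily, so every plate needs its own calibration.

First, find out the strain's genotype and antibiotic. A LacI-based sensor needs lacY for uptake and lacZ to make the inducer, so common hosts such as DH5α and TOP10 are unsuitable unless those functions are supplied.

- Streak a scraping of the frozen stock on selective LB agar and grow overnight at 37 °C.
- Grow one colony overnight in M9 with 0.4% glycerol, 0.2% casamino acids, thiamine and antibiotic. Avoid glucose, which suppresses the response. Dilute 1:50, grow to OD600 0.3 to 0.5, then adjust to 0.05.
- Weigh and dilute samples tenfold, heat at 80 °C for 10 minutes to stop cultures and lactase, then centrifuge and filter at 0.2 µm.
- Add 20 µL of sample or standard to 180 µL of cells in black, clear-bottom plates. Include zero-lactose wells, cell-free blanks and a control sample.
- Shake at 37 °C with a lid, reading OD600 and fluorescence (about 485/515 nm, fixed gain) every 10 minutes for six hours.

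On the first run, test about 1 to 1,000 mg/L in the well, then choose a fixed read time and eight standards spanning the response. Subtract blanks, fit a four-parameter logistic curve and quantify only on its steep portion. Overall dilutions of 100, 1,000 and 10,000-fold are a reasonable start. In duplicate, that means about five plates a week.

Before reporting, compare 15 to 20 samples with HPLC, aiming for spike recoveries of 80 to 120%, agreement between dilutions and between-day CVs below 20%. Pay particular attention to fermented samples, where galactose and glucose can bias the response. If those fail, or you need precision near 5%, use HPLC or an enzymatic lactose kit.

Freeze plenty of single-use aliquots now, so every run starts from the same stock.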